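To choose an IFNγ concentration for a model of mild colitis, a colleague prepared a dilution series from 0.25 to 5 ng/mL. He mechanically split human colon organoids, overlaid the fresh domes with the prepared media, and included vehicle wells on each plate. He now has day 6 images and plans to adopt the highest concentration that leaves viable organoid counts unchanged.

A quick reading of these plates could set the tolerated concentration too low. He dosed wounded fragments, although his model concerns established epithelium. In mouse small-intestinal organoids, as little as 0.25 ng/mL impairs establishment directly after splitting, yet spares it once the tissue has had 90 minutes to recover. His vehicle wells capture the cost of splitting alone and reveal nothing about the added sensitivity to IFNγ.

The mouse interval cannot be assumed for human tissue, so he should determine his own. From one pooled suspension, he should start treatment immediately, after 90 minutes and after 24 hours, keeping waiting wells cytokine-free and pairing each start with vehicle. Every arm should get four days of exposure, a provisional limit chosen because five can deplete mouse stem cells. He should then divide viable organoids by fragments seeded and measure area separately.

Loss found only with immediate dosing points to injury. Loss that persists calls for longer recovery or less cytokine. His top concentration, 5 ng/mL, can be toxic to human colon organoids even after recovery.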